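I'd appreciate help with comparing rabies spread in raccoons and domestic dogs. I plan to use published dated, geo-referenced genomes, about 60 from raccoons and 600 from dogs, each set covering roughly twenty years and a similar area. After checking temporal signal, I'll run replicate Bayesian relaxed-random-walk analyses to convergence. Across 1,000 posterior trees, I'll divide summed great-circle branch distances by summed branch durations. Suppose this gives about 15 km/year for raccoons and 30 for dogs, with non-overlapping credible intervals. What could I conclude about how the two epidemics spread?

Let's follow one viral lineage from the landscape into our final number. It passes from animal to animal, wandering and often doubling back. We sample a few descendants, build a tree and replace the path along each branch with a straight line. All the elapsed time reaches our denominator, but only the net displacement reaches our numerator. The longer the branch, the more movement we leave behind.

Under a random walk, displacement grows with the square root of time, so distance divided by time falls as one over that square root. If we shorten branches fourfold, we double the apparent velocity without changing anything the animals do.

Now we put ten times as many dog genomes into a similar area and time span. Their branches will probably be much shorter. If they are roughly three to ten times shorter, we get about 1.7 to 3 times the velocity from identical diffusion. The exact factor depends on the genealogies and on how clustered the samples are, and steady directional spread would weaken it, but our twofold difference sits well within that range.

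Do our checks protect us? Temporal signal supports the dating, and convergence shows that we have explored the posterior. The credible intervals describe uncertainty in a statistic that itself depends on sampling, so they can separate cleanly even when the underlying movement is the same.

We therefore cannot conclude that dog rabies spreads faster, since sampling alone could give 30 versus 15 km/year. We should repeatedly subsample the dogs to 60 genomes with comparable spatial and temporal coverage, expecting their velocity to fall, and compare branch durations too. Our main comparison should be the weighted diffusion coefficient, the summed squared distances divided by four times the summed durations, which is much less sensitive to sample size. A difference that persists there would support different dispersal, while the speed of an advancing epidemic front needs its own estimate.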